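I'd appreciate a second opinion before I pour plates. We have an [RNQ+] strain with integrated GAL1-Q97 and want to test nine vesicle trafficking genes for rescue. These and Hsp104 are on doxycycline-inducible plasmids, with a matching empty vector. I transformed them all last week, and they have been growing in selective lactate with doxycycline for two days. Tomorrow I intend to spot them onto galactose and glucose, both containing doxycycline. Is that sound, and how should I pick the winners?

Your design is sound, and you can spot straight from lactate. That route causes trouble when the suppressor and polyQ both depend on galactose. Aggregation then begins before the suppressor can act, rescue may show up as mere scattered colonies, and a night in galactose beforehand helps reveal it. Your candidates have had their own inducer for two days while Q97 stayed off, so they already have a head start. You have no need for that extra culture.

1. Keep at least three independent transformants per plasmid growing at 30°C in the present medium. Give vector and Hsp104 the same doxycycline concentration and the same dilution schedule as the candidates.
2. Tomorrow, take actively growing cultures and bring them to one optical density. Prepare a tenfold dilution series from each.
3. Place equal volumes on your selective galactose and glucose plates, with both controls on every plate. Incubate at 30°C and photograph all strains at the same times.
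4. Read the glucose plates first. Q97 has not been induced in these cells, so the series should look alike. A weak row points to a loading error or a growth cost of that candidate.
5. On galactose, check that vector is inhibited and Hsp104 improves growth. If either control misbehaves, check expression and the prion status of the parent before interpreting anything else.
6. Pick genes that support growth at greater dilutions than vector across independent transformants. An odd colony from a single transformant is not enough to call a hit.
7. Put each winning plasmid into the parent strain again, repeat the assay, and confirm that Q97 is still produced at a comparable level.

If you later want a mechanism, compare Rnq1 in soluble and pelleted fractions. A gene may rescue by removing prion seeds, and growth alone cannot distinguish that from protection of cells that still carry them.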